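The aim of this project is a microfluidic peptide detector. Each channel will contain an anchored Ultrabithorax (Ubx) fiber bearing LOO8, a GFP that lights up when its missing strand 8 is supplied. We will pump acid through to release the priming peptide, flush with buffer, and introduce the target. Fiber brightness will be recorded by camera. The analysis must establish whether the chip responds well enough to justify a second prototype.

**Preparation.** Fibers will be 10–20 µm thick and contain 10% LOO8-Ubx with 90% plain Ubx. Both the strip (0.1 M glycine-HCl, pH 2.0, 10 minutes) and three phosphate washes (pH 8.0, 10 minutes each) will contain 1.1 M NaCl.

**Rationale.** An ordinary strip and flush at 0.3–0.5 M NaCl prevents significant recovery, perhaps because the vacant sensor adheres to Ubx. We could then reject a sound chip. Working at 1.0–1.25 M restores the response, whereas 1.5 M buries it in background.

**Comparison.** Channels will be randomly assigned to phosphate with 0.5 M NaCl, either alone or with 120 µM peptide, overnight at 25°C. The outcome will be the difference in mean fiber intensity, with each channel counted as one replicate. We anticipate signal-to-noise near 3. Only first cycles will count, as reuse would need its own validation.

**Decision.** Channels prepared outside 1.0–1.25 M will be rerun with new fibers. We will build the second prototype if the 95% confidence interval for peptide minus control lies above zero.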